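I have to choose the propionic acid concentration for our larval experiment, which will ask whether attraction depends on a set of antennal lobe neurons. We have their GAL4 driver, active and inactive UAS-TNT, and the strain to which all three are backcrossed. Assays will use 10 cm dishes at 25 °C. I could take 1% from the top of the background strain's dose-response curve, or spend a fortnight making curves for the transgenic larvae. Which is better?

The quick route calibrates on one kind of animal and experiments on another. A stimulus just sufficient for a healthy reference may be insufficient for a line with a slight impairment of its own. That line then starts out behind, before anything has deliberately been done to it.

My reference is the background strain, and the line at risk is active UAS-TNT. It can apparently show reduced attraction at 1% with no driver, although wild type is at its maximum. Backcrossing wouldn't remove either suggested cause, since both a leak and an insertion effect would travel with the transgene. Against inactive TNT alone, I would read that shortfall as evidence about the antennal lobe. There's no established size that I could just subtract.

I'll spend the fortnight. The curves will cover active TNT without a driver, inactive TNT without a driver, and driver with inactive TNT. I want the lowest concentration where all three show strong, matching attraction. It may be 5%, but I must verify that, and decide before seeing silenced larvae. The main run will include all four genotypes, at roughly 20 plates of 50 each. I'll accept a requirement, at that dose only, if the silenced group is significantly less attracted than both driverless active and driven inactive larvae.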